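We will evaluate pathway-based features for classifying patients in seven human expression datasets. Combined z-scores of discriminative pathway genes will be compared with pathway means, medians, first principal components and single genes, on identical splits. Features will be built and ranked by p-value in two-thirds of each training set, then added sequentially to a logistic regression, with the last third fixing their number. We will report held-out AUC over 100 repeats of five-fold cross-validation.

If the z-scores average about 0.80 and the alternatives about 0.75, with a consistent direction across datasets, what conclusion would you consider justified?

Let's start with what these summaries assume about the material. Means and medians work well for repeated measurements of one quantity, all moving together. A first principal component works when the largest source of variation is the one we care about. Patient expression data guarantee neither: a pathway can contain rising, falling and irrelevant genes, and its main variation may reflect tissue composition. Selecting discriminative genes before combining them relaxes those assumptions, so we have a sensible reason for the z-scores to win.

We might worry that this selection uses the labels and so flatters the result. Leakage could easily produce 0.05 of AUC, but here we build and rank features in one part of the training set, fix their number in another, and score on untouched patients. Overfitting during selection would therefore cost us held-out performance. Using labels is a legitimate part of the method, although it means we cannot separate the contribution of pathway biology from that of selection and averaging.

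Cross-validation also assumes that test patients resemble future ones. Within a cohort, they share platform and handling with the training patients, so 0.80 may be optimistic elsewhere. To erase the comparison, that optimism would have to favour z-scores by about 0.05 across several datasets. With identical splits and a supervised single-gene comparator, we have no particular reason to expect that. We should take our confidence from the agreement across seven datasets, since repeats reuse the same patients.

So we can conclude that combined z-scores of discriminative pathway genes give a modest, consistent improvement, about 0.05 AUC, over the tested alternatives for held-out patients in these datasets. That justifies preferring them as features. Claims about transfer to new cohorts, or about pathway membership causing the gain, would need external validation and random gene sets, respectively.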